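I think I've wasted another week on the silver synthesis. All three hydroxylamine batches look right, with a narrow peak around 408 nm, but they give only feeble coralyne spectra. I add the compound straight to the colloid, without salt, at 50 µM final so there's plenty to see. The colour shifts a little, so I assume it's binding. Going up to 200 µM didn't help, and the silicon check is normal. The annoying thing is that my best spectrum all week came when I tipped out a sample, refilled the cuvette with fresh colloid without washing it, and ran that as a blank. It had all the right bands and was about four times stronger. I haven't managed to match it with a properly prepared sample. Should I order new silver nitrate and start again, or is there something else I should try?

Don't reorder, because your silver works. You are most likely using too much coralyne. Without salt, this cation controls aggregation: too little leaves the particles separate, while excess gives poorly enhancing aggregates, possibly by reversing their charge. Your accidental blank probably landed in between.

- Try 10 nM, 30 nM, 100 nM, 300 nM, 1 µM and 5 µM final, adding dilute stock with quick mixing and reading after two minutes. I'd expect the best signal around 1 µM, but the window can be narrow, so refine around your best point.
- Look for the strongest aggregate extinction band near 700 nm. A colour change isn't enough, since overdosed samples also aggregate.
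- Run a true blank first and work upwards, using fresh or thoroughly cleaned cuvettes, since coralyne clearly carries over.
- If all are weak, repeat with 10 to 20 mM NaCl added after the coralyne, as low doses may not aggregate the silver enough.

For a quick check, dilute a 50 µM sample a hundredfold into fresh colloid, which roughly recreates your accident.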